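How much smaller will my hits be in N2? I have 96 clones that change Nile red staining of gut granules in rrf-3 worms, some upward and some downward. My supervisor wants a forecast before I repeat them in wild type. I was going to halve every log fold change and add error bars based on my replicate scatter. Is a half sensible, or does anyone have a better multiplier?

An enhanced strain differs from wild type both in how far a gene is depleted and in which tissues respond, so no single multiplier covers every hit. Yours allows signs to change only near zero. Many hits will indeed shrink, but a convincing dim hit can become convincingly bright.

Give reversals their own line in the forecast. For 96 clones, I would pencil in a handful, around one in twenty or more. The evidence for that rate is thin, so let your retest correct it.

Stain stage-matched rrf-3 and N2 together, including pgp-2 and glo-3 knockdowns, which should dim both. Take log2(RNAi signal / empty-vector signal) within each strain and test in both directions. Plot N2 against rrf-3 and look in the two quadrants where signs disagree, however good the correlation is. When a clone's two confidence intervals sit on opposite sides of zero, repeat it and inspect the worms for stunting or gut damage.

If it holds up, there are two plausible explanations to separate. Mix the clone with increasing amounts of empty-vector bacteria and feed it to rrf-3. A switch to the N2 direction points to knockdown depth. Failing that, compare gut-only with neuronal RNAi to look for opposing tissue roles.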